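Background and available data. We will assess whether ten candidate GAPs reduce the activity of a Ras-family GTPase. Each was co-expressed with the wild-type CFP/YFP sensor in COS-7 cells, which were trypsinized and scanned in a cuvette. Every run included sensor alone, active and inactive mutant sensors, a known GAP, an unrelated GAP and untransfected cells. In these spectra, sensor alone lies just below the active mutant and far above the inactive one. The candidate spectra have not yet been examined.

Suitability of the data. Trypsinization can undermine a GAP screen when it drives the wild-type sensor to baseline, as happens with TC10 in HEK293T cells. GAPs must then be measured in attached cells, and the suspensions are better used for GEFs. Our sensor remains close to its active mutant after harvesting, so that loss of signal has not occurred. We will analyze the cuvette spectra in the usual way.

1. Ratios. We will subtract the untransfected-cell spectrum from each sample in the same run. R will be the acceptor emission near 527 nm divided by the donor emission near 475 nm.
2. Scaling. Each ratio will also be expressed as (R − R_inactive)/(R_active − R_inactive), using that run's mutants. The sensor-only value will be reported so that readers can see the range available for a decrease.
3. Run acceptance. As routine quality control, the known GAP must lower R, and the unrelated GAP should leave it essentially unchanged. A run that fails will be repeated and will not be used to call negatives.
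4. Primary comparison. For each candidate, we will calculate the difference from sensor alone within each run. The independent transfection will be the unit of replication, with at least three required. Repeated scans of one sample will be averaged.
5. Inference. We will report mean differences with confidence intervals and apply the Holm correction to paired tests across the candidates. A hit will require a decrease with an adjusted P value below 0.05. Full-length proteins and isolated catalytic domains, where both exist, will be reported separately.
6. Interpretation. Hits will be described as lowering sensor activity when overexpressed, without a claim of direct action. Other candidates will be described as having no detectable effect under these conditions.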